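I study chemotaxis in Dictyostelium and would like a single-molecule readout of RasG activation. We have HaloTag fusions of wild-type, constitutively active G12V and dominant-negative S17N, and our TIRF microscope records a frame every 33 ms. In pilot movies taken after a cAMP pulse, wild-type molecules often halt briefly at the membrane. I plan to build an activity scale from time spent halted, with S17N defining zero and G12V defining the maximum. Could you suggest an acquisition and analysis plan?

Change your zero, because S17N could land above your maximum. A molecule halts when it binds any slow partner, including its activator, and dominant-negative Ras holds exchange factors tightly. In EGF-stimulated human cells, the exchange factor SOS1 can be trapped about twice as much as the effector BRAF, which probably explains why KRAS S17N can halt more than oncogenic KRAS. The evidence is narrow and laboratories disagree, so test whether this applies in your amoebae.

1. Use unstimulated wild-type, with endogenous cAMP signaling suppressed, as the low reference.
2. List the exchange factors and effectors of RasG, and track them after the same cAMP pulse.
3. Estimate each variant's trapping as Σ pᵢfᵢ, multiplying the share of time in each free or bound state by that state's trapped fraction. Long occupancy of a frequently trapped activator gives a high score without any signaling.
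4. Image below one molecule/µm², before cAMP and at closely spaced, matched times afterward, since variants may peak at different moments.
5. Start with tracks of ten frames or more, and define a halt as at least five frames within a 50 nm radius. Check these settings against your localization precision. Report halted time over tracked time, event frequency and zone size.
6. Separately, classify molecules as immobile if their 200 ms diffusion coefficient is below the 95th percentile for dye fixed on glass.
7. Compare the zone-size distributions of variants and partners. Single events and halt durations are unlikely to identify the partner.
8. Image S17N and the suspected exchange factor in two colors, comparing area-normalized pair-distance distributions against an inert membrane protein. Measure GTP loading by pull-down.

High trapping with low loading and activator colocalization suggests unproductive upstream binding, but deplete the activator before claiming causation. Halting may still broadly follow activation for wild-type and G12V, which the pull-down will let you check.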